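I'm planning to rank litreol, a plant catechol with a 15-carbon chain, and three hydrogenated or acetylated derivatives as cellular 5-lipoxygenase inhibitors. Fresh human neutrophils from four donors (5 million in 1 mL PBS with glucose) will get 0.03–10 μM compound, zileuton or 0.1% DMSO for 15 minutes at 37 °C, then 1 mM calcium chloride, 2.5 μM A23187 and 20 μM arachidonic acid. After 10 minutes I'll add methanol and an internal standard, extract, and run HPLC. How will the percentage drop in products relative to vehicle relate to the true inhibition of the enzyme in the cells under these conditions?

A neutrophil in this assay spends 15 minutes warm, supplied with glucose and without added calcium. Its 5-lipoxygenase remains largely idle while the lipophilic compound enters its membranes. Calcium and ionophore then activate the enzyme within seconds, and the added arachidonic acid supplies substrate regardless of phospholipase activity. Most product forms in the first few minutes, before methanol stops the reaction. The cell therefore needs to remain competent for only about 20 minutes.

The main concern is that a 15-carbon catechol could permeabilise the cell during that time. Five million neutrophils contain, roughly, a few tens of nanomoles of phospholipid. At 0.03–1 μM, the tube holds only 0.03–1 nmol of compound, at most a few percent of that lipid, which is unlikely to cause lysis. At 10 μM the load is appreciable, so some leakage is possible. However, imitating strong inhibition would require most cells to lose activity, and even broken neutrophils can make products when given calcium and arachidonic acid. Lipophilic catechols are also well suited to inhibiting this enzyme by reducing its iron, probably well below damaging concentrations. A dye exclusion check would matter chiefly for a derivative active only at the top dose.

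During the wait, the cell's esterases may also convert acetylated derivatives into free catechols. This could change their ranking relative to purified enzyme, but the resulting inhibition is real and belongs in a measure of cellular potency.

The percentage drop should therefore track true cellular inhibition closely, with no large systematic bias. Summing LTB4, its trans isomers and 5-HETE, ideally with the omega-oxidised LTB4 metabolites, and normalising to each donor's vehicle will give a sound ranking. The IC50 values will apply to this cell density, preincubation and 20 μM substrate.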